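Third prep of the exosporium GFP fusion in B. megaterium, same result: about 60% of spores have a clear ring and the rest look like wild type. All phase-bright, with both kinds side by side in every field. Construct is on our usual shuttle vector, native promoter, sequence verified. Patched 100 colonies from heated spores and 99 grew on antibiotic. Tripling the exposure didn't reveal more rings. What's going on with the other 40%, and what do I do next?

My best bet is the shuttle vector. Plasmid-borne exosporium fusions often leave many spores dark even when nearly all carry the marker. Your patches argue against outright loss, but they only show that the spore received a plasmid, whereas the mother cell has to make and assemble the fusion. Uneven copy number or partitioning may be responsible, though the cause isn't settled.

The fix is to integrate the fusion in single copy with its own promoter and ribosome binding site, at a neutral site such as the amylase gene or at its native locus, typically by single crossover using a temperature-sensitive vector with about 1 kb of homology. Expect dimmer rings, but on the great majority of spores.

Next likeliest is that the exosporium is missing or damaged, in which case harvest earlier, wash gently in water, and skip any lysozyme, detergent or sonication. Less likely is a mixed stock containing a rearranged plasmid that still confers resistance, which restreaking should cure.

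To tell these apart, sporulate four to six of your patches separately under selection. Image them when phase-bright spores are still inside mother cells, then after release, both before and after washing. Dark mother cells in every clone point to copy number or variable expression. Rings that are universal but later disappear point to shedding, while all-bright and all-dark clones indicate a mixed stock.

If mother cells glow but their spores lack rings, try tagging the other terminus, and check by thin-section EM that the exosporium is present. I'd start the integration construct now, since patchiness that persists at single copy is more likely to be real biology.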